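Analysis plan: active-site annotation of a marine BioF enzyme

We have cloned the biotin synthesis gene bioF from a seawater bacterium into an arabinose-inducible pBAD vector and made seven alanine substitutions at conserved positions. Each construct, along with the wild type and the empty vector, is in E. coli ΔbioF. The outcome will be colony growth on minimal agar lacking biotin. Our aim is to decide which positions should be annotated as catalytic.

The primary analysis will use uninduced plates, provided the wild type grows well there and the empty vector does not. Otherwise, we will titrate arabinose from zero and use the lowest dose that separates those controls. A cell needs only a few hundred biotin molecules, so an overproduced, badly damaged enzyme could support normal growth and cause us to miss a catalytic residue.

All plates will contain M9, 0.2% glycerol, 0.05% vitamin-free Casamino acids, and antibiotic. Biotin-free plates will contain 0.1 U/mL avidin, with or without 0.02% arabinose. Plates with biotin and no avidin will establish viability.

Variants will be classified as follows:

- Growth only with induction indicates severe impairment and a strong catalytic candidate.
- Failure on both biotin-free plates also indicates a candidate.
- Wild-type growth without induction indicates a probably noncatalytic position.

If all variants grow uninduced, we will lower expression with glucose and recheck the wild type before excluding any position. Because instability can mimic catalytic loss, annotation will require comparing purified candidates with the wild type across an enzyme dilution series.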